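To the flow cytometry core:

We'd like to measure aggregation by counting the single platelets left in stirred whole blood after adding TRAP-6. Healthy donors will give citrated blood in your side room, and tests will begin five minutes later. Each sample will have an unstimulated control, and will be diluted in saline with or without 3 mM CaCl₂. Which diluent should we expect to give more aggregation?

Reply: Differing platelet counts needn't trouble you, since each sample has its own control.

I'm more concerned that both candidates get only one time point. A lone setting flatters whichever option happens to work best near it. Mass spectrometrists meet this when the default collision energy makes a peptide look poor, although it gives strong fragments at half that energy.

Your five-minute start could similarly handicap calcium, and lead you to reject it for later samples too.

I say so because of how citrated blood behaves in impedance aggregometry. Calcium raises the TRAP response after a rest, but at five minutes that response is about 30% depressed, while the saline response is already full and appears larger. Nobody knows why, and counting may behave differently, so I only suspect that saline will win. Please bring enough blood from several donors to run both diluents at five and 30 minutes. We'll calculate the paired difference at each time, and choose for the delay you will really use.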